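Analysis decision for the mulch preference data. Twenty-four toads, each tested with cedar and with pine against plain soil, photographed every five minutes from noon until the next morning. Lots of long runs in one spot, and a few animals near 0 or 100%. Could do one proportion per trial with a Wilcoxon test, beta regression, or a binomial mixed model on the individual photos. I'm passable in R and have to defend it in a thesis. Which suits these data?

Use one proportion per trial with Wilcoxon signed-rank tests. The toad is your replicate, and this copes with both the long runs and the extreme values.

For each mulch, run wilcox.test(p, mu = 0.5), where p is the proportion of photos on mulch. Compare cedar with pine using a paired test, then Holm-adjust the three p-values. Plot every toad and report means with confidence intervals bootstrapped by animal.

- Beta regression with a toad random effect is better if you need covariates such as trial order. In glmmTMB, the ordbeta family accepts exact zeros and ones.
- A simple binomial mixed model treats successive photos as independent within a trial, so it can greatly overstate your precision.

Since one daytime resting spot can dominate a trial, repeat the analysis on night photos as a labelled sensitivity check.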